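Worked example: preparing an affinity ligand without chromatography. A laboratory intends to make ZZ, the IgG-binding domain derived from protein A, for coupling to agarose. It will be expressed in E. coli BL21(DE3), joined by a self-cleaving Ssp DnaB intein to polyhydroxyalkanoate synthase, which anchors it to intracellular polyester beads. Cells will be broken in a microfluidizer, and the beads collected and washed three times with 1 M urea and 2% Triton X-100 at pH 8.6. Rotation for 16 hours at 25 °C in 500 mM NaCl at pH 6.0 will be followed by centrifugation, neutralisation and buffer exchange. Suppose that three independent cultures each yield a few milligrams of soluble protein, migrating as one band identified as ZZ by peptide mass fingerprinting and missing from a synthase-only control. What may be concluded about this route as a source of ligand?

The synthase stays covalently attached to the polyester it makes, so the fusion is collected with the beads while host proteins wash away. Alkaline washes suppress intein cleavage. Lowering the pH to 6 promotes it, releasing ZZ while the synthase and intein remain in the pellet.

Could this treatment leave ZZ unable to bind antibody? Each Z domain is a small, stable three-helix bundle with no disulfides, which folds rapidly and independently of fusion partners. Unfolding it takes far more than 1 M urea, Triton X-100 is a mild nonionic detergent, and pH 6 at 25 °C is gentle for a ligand routinely cycled through elution near pH 3. It also refolds readily, so lasting damage is very unlikely.

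The single band and fingerprint establish purity and identity, the control ties the product to the fusion, and three cultures show repeatability. The route therefore supplies milligram quantities of soluble, electrophoretically pure ZZ without chromatography, which can be expected to bind IgG and is suitable for coupling to agarose.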